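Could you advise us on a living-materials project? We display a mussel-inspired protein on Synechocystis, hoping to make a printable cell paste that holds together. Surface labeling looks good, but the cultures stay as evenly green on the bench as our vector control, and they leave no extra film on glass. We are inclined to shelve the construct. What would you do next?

Keep the construct until you have measured how quickly its pellet comes apart under gentle rolling. Cells in paste are squeezed together, whereas yours have only been tested for sticking while afloat or on glass. Useful cohesion could have escaped both observations.

1. Match actively growing cultures at an optical density of 0.5, using 730 nm to avoid pigment absorbance.
2. Spin 5 mL portions in identical 15 mL tubes at roughly 3,200 × g for five minutes.
3. Transfer them straight to a roller at 33 rpm, with the liquid still inside and the pellets unbroken. This matters most, because shaking them loose throws away the information.
4. Sample the uppermost liquid immediately and after 30, 45, 60, 90 and 120 minutes.
5. Only then resuspend everything, and verify that total densities agree.

Integrate density over time for three or more independent runs. A consistently lower integral than the control's would justify trying the paste, though it won't give you bond strength. These conditions are only a first guess for cyanobacteria, so alter them if control pellets vanish immediately or barely shrink.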